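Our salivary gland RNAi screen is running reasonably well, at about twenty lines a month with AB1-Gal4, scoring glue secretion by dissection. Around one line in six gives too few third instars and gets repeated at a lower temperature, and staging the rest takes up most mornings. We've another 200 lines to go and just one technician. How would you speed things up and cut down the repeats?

I'd stop staging by hand and dissect only likely hits. Build a stock carrying your driver and Sgs3-GFP, then score intact white prepupae, which stage themselves. Normal animals have expelled their glue, while defective ones retain it in the glands. Check wandering larvae too, to catch lines that never make glue. Validate against dissection with controls and a few known hits first.

Meanwhile, cross in weekly batches with fixed parent numbers and flip daily to limit crowding. Put one flip at 18°C from the outset, scoring it only if the main vial fails.

AB1-Gal4 probably also expresses in vital tissues, which could explain your losses. Before building the stock, try a few failed lines on moist yeast paste with GawB-derived hsp70-Gal4, which appears gland-specific without heat shock (stay below 30°C). Switch if they survive, UAS-GFP labels only glands, and known hits still score.

Alternatively, Sgs3-Gal4 starts in mid third instar and should avoid most early losses. Knockdown may be too late for stable proteins, though, so I'd reserve it for the problem lines.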